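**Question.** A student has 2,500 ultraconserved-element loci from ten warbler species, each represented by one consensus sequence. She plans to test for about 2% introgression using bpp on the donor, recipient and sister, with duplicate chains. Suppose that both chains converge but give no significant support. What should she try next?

**Model answer.** Both chains inherit one design, and duplicates cannot reveal how much a design determines the outcome. Likewise, replicate membrane-fusion assays can all give weak signals that become strong when the probes are swapped between vesicle populations. Her equivalent of probe placement is the choice of species and events, so she risks dismissing real gene flow.

In single-sequence exon data, decisive support for weak introgression can emerge or disappear with those choices. For her markers this is a suspicion to check. She should start ten-species runs, then add other triplets and sets of about five. The larger sets should be fitted with and without major gene flow elsewhere. A claim needs Bayes factors above 100 across these analyses. If only some give support, she should report the event as unresolved.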